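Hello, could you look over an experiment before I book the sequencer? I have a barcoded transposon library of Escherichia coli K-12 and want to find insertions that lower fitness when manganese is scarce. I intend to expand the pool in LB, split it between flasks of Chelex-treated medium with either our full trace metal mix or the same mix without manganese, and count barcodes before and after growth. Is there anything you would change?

Yes, I would change the medium first. Both flasks contain iron, and a mere 1 µM can rescue a mutant that handles manganese shortage badly. Its barcode would hold steady however deeply you sequenced.

Use Chelex-treated RPMI with 1% casamino acids, adding just 1 mM MgCl₂ and 100 µM CaCl₂. Expand the pool overnight in that, and sample before and after to catch early losses. Dilute 1:100 into five flasks: no addition, 1 µM manganese, 1 µM iron, 1 µM zinc, and all three. If a wild-type pilot barely grows, use the least supplement that works, ideally checking that a known sensitive mutant still lags.

Harvest before the plateau. For each flask, divide each mutant's fold expansion by that of neutral insertions. Pursue ratios below one in the bare medium that recover with manganese, including any that iron restores. Masking has been shown for just one gene in another species, so let your iron flask decide whether it happens here.

Finally, because several metals are absent, confirm specificity in individual strains. Check whether deleting manganese import worsens each defect relative to the importer-deficient parent.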